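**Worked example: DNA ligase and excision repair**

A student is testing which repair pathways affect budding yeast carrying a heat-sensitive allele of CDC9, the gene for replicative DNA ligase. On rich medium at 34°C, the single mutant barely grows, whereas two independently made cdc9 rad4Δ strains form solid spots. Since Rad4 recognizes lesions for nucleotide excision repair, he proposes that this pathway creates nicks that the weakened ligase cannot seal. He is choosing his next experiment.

He should measure Cdc9. Ligase deficiency both raises the mutation rate and favors cells that recover the enzyme, so two strains can independently escape the shortage. Building a third would merely repeat that selection.

He grows wild-type cells, the cdc9 parent and both spotted strains at permissive temperature, moves them to 35°C for three hours, and probes extracts for Cdc9 and a loading control. The parent's band must be depleted for the comparison to work. If the double mutants keep theirs, he reports rescue accompanied by restored ligase and sets the nick model aside.

He then tests rad2Δ, which is more informative than rad1Δ or rad10Δ because those also disturb recombination. A lack of rescue argues against excision repair. Fresh tetrads from a backcross, RAD4 complementation and sequencing of cdc9 help distinguish an acquired suppressor from an effect of the deletion. Even with low ligase, his model requires that rad2Δ agree, that rescue travel with rad4Δ, and that returning RAD4 abolish it.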